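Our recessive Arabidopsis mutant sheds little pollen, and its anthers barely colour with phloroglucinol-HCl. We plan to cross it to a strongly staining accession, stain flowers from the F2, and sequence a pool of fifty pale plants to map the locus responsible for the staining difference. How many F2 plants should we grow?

Best answer: You're sorting with a narrow detector, and those can report something as gone when it is merely in another form. Likewise, an ionising light pulse can miss an excited molecular state, possibly because it lacks the energy to ionise that one.

This misleads when the signal is read as a total. Phloroglucinol mainly reveals coniferaldehyde residues, so pale anthers may still be lignified and open normally, with abortion behind the pollen shortage. But the trait you are mapping is the colour itself. Whether it reflects less lignin or different lignin, the same plants enter your pool.

Go ahead with the stain alone. For one fully penetrant recessive locus with normal transmission, a quarter should be pale, so 200 plants give fifty on average. Grow about 260 to allow for chance and losses, and pool equal amounts of leaf from fifty pale plants.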